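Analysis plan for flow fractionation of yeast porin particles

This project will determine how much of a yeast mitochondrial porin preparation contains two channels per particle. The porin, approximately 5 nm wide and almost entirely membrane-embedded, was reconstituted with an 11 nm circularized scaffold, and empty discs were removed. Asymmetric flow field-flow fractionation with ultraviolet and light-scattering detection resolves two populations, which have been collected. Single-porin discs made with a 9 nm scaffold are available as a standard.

Populations will be identified before their proportions are reported. This instrument releases smaller particles first, but smaller need not mean fewer channels. Inside a fixed belt, an additional porin takes the place of lipid. Two-channel discs may thus emerge first here, just as they may emerge last from a size-exclusion column. They may also coincide with the smaller-scaffold standard, so its copy number will not be transferred.

1. Assess crowding. Two porins need 10 nm, exceeding the roughly 9 nm bilayer, so pairs should be oval and depleted of lipid.

2. Calculate the lipids displaced per copy as 2P/a, where P is the footprint including the pore and a is 0.6 nm². This gives about 65 lipids, or 45 kDa, against roughly 30 kDa of added porin. Total mass from light scattering may therefore mislead.

3. Tentatively designate the first population as pairs. This is a geometric expectation with sparse experimental support.

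4. Count channels in cryo-EM class averages of each population, and let those counts decide. Image the standard as well, since discs can shrink below nominal size.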